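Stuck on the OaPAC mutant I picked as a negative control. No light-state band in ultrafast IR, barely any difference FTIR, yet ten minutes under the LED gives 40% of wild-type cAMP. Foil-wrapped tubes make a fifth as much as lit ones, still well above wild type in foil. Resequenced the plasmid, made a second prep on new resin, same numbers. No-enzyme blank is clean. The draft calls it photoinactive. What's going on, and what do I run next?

Your mutant is most likely still photoactive, with a leaky dark state. Neither IR result establishes inactivity. It shows fivefold activation in two preps, so drop "photoinactive" and write "residual light activation and elevated dark activity, with no light state detected by ultrafast IR".

I'd consider three explanations, in this order:

1. It forms the signalling state inefficiently. Ultrafast IR can miss a yield of a few percent, whereas ten minutes of illumination excites each molecule repeatedly and lets that state build up. Your foil tubes also suggest, without proving it, that some protein is already lit-like in darkness. That fraction would cancel out of light-minus-dark FTIR, weakening the signal. Your LED probably saturates wild type, flattering the mutant, so the gap should widen in dim light once dark rates are subtracted.

2. It activates by another route, such as flavin photoreduction, which occurs in some BLUF mutants. Suspect this if only the assay contains reductant. Omitting DTT or other electron donors should then weaken the response.

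3. The LED warms an already leaky enzyme. That is unlikely to explain fivefold alone, but could contribute, so hold lit and wrapped tubes in the same water bath.

Run a light titration first. Compare mutant and wild type in darkness and at six intensities spanning about a thousandfold, matched for bound flavin. Sample at 1, 2, 5 and 10 minutes and keep ATP conversion below 10%, because substrate depletion by wild type would inflate your 40%. Set up and quench under red light. A mutant curve shifted to higher intensity supports low yield or faster recovery.

Next, record UV-visible spectra in assay buffer, in darkness and under that LED. A red shift of the flavin band, even a few nanometres, suggests some normal light state, while bleaching at 450 nm suggests reduction. If neither appears, repeat the FTIR during continuous illumination with more averaging, looking for amide I changes, since activation may occur without the usual shift.

Then vary ATP under continuous light and report kcat, KM and their ratio, since a lower KM can give near-wild-type efficiency despite slower turnover.

For a negative control in cAMP assays, substitute a metal-binding aspartate in the cyclase domain and confirm that it's inactive. Keep the present mutant in the paper as a potentially informative result.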